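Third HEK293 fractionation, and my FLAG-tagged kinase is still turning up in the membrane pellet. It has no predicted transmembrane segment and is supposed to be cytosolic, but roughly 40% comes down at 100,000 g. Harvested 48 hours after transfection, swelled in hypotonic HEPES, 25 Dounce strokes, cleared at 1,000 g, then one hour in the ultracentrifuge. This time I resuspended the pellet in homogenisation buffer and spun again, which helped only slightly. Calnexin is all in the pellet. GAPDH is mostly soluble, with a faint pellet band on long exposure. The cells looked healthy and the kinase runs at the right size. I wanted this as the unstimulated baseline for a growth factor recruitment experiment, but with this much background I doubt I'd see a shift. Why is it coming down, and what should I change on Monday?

My best bet is aggregation from overexpression, followed by sticking to membranes or cytoskeleton in low salt. Your wash and GAPDH largely exclude trapped cytosol.

On Monday, transfect a fifth and a tenth as much plasmid, topped up with empty vector, and harvest at 24 hours. Serum starve for the last four to six hours, since serum can drive real recruitment. Restore KCl to 150 mM after clearing the nuclei.

To distinguish the causes, split a pellet between buffer, 0.5 M NaCl and 1% Triton for 30 minutes on ice, then respin. Salt release suggests peripheral binding, release only by Triton suggests hydrophobic attachment such as lipidation, and resistance to both suggests aggregates or cytoskeleton.

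If background persists, float the membranes through iodixanol to leave aggregates behind, or follow the endogenous kinase.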